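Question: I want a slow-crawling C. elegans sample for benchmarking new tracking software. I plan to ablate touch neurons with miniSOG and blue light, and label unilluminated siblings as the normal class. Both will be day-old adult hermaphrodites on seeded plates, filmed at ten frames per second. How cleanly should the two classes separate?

Best answer: Possibly not at all, even with perfect software. Your "normal" class contains the ablation machinery, and a reference that shares some of a treatment's action makes any contrast look smaller. Fly neurobiologists see this with an inactivated synaptic blocker, which can slightly change neuronal branching itself, perhaps through leftover activity, and obscure the active blocker's effect.

If your unlit worms are already sluggish, you will be asking the program to separate two slow classes, and may reject a good tracker.

Worms with miniSOG in their touch neurons can indeed crawl poorly without illumination. Nobody knows why, and labs get mixed results, so test your line before assigning labels. Using an established tracker, compare dark carriers with transgene-free worms of the same background. Keep hermaphrodites on food, shield them from vibration, and allow 30 minutes of settling before a 15-minute recording. If the carriers are slower, use the transgene-free worms as your normal class, with a mec-4 loss-of-function mutant as a known slow one.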